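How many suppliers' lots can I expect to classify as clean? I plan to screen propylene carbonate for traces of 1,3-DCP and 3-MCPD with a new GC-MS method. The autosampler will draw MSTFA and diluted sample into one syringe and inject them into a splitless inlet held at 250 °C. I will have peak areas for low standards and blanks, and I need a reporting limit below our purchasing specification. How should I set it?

Your derivatives have to form inside that 250 °C inlet, and its temperature will shape your reporting limit. With MSTFA sandwich injection, both compounds respond more strongly near 100 °C than at 200–250 °C. A limit set with the hot inlet could leave you unable to clear lots that your instrument is capable of clearing.

Results differ between labs, so settle the temperature on your own GC first. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, and inject with 60 seconds splitless. Run triplicates at 100, 150 and 250 °C. Compare raw peak areas, since ratios to labeled standards conceal lost signal. Don't go below 100 °C, where response drops and scatter increases.

Take the setting that gives your weaker analyte the strongest repeatable peak, keeping 250 °C if it does equally well. Then add a labeled analogue of each compound before sample preparation, and run your blanks and low matrix spikes at that setting. Set the reporting limit from those runs, and screen the lots against it.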